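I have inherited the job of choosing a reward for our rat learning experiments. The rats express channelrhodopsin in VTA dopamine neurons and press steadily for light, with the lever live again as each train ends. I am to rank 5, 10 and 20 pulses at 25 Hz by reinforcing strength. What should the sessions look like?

Our schedule could produce a tie simply because the rats cannot press faster. I will leave presses unrewarded for 1 s after each train ends, without a cue, and compare settled press rates. Weak trains should struggle to carry responding across that gap.

Labs differ, so I will pilot 0, 1, 3 and 10 s, then 0 again. Three seconds can suppress mice, yet gradually trained rats can tolerate 20 s, so mine may need longer. I will also try 5–10 presses per reward, which could collapse responding and has support only for separating frequencies.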